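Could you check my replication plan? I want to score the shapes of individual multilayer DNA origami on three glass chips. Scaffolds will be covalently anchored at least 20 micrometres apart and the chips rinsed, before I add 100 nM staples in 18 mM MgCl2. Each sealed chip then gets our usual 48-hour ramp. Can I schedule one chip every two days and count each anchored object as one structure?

Yes. A two-day treatment does raise the question of what happens after the product is complete, since surplus processing often feeds side reactions. In a tube, origami can finish folding within a few hours, and continued warmth appears mainly to produce multimers, probably because finished structures meet and stick. That would undermine a count of individuals.

Such clumping requires that the structures can reach one another. Yours are fixed much farther apart than a scaffold can stretch, and the rinse removes loose scaffolds, so no partner is available however long the chip stays warm. Keep the 48-hour ramp and your schedule. Score each anchored object as one structure, and report the fraction correctly folded for each chip, giving three replicates.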